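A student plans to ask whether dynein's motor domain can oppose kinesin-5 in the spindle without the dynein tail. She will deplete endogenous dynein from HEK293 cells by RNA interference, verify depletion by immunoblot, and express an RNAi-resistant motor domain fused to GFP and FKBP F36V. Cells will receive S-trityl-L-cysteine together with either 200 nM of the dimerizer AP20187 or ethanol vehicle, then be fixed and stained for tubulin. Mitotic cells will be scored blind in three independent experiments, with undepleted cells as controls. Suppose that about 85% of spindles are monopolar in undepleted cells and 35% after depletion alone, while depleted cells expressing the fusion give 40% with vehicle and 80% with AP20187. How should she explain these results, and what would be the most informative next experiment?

I start with the direction of the assay. S-trityl-L-cysteine inhibits kinesin-5, allowing inward forces to collapse the spindle. Depleting dynein reduces monopolarity from 85% to 35%, so a return towards 85% means that inward force has been restored. The monomeric fusion does little, whereas adding dimerizer restores nearly all of it.

Could AP20187 cause monopolarity by itself? It would need to add about 40 percentage points through another target. It is designed to bind the F36V cavity, binds ordinary FKBP weakly, and lacks rapamycin's mTOR-binding surface, so that seems very unlikely at 200 nM. Treating depleted cells without the fusion would check this cheaply.

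I also wonder about residual endogenous dynein. However, both fusion groups share the same depletion, and the construct lacks the tail through which heavy chains normally pair. Drug-dependent recruitment of leftover dynein is therefore a poor explanation.

I'd conclude that the motor domain can oppose kinesin-5 without the tail, provided it is dimerized. The likeliest model is that the two heads bind separate antiparallel microtubules and walk towards their minus ends, drawing the poles together without tail-mediated cargo attachment. Spindle counts alone don't establish that mechanism, since dimerization could also permit processive movement with another binding partner. My next experiment would therefore combine purified fusion, ATP and polarity-marked microtubules, with and without AP20187, and image them by TIRF microscopy. Dimerizer-dependent crosslinking and antiparallel sliding would show that the paired motors can generate the required movement on their own.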